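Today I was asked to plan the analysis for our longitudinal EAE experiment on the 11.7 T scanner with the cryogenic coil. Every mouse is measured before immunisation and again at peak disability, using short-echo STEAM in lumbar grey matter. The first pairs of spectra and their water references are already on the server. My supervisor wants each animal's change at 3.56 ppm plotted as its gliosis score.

What would that subtraction measure? Pairing removes stable differences between mice, but it cannot identify a molecule. This is still lumbar grey matter, where glycine seems to dominate the peak, so a rise is more likely glycine than myo-inositol. Our stronger magnet only spreads them to about 19 Hz, and cord lines tend to broaden with field too.

My first job is therefore a basis containing both, simulated for our STEAM timings at 11.7 T. I'll fit as far as 4.2 ppm, look for support for myo-inositol at 4.06 ppm, and see whether leaving glycine out damages the fit at 3.45–3.65 ppm. Voxel position and creatine/water must agree between visits. Phantoms will tell me how well our sequence distinguishes the pair, which I can't assume.

I'll count usable estimates at each visit, allowing Cramér-Rao bounds up to about 15%. Myo-inositol may be the one I lose, in which case I cannot say whether it changed. Any glycine increase gets reported as altered amino acid metabolism accompanying inflammation. For a gliosis score, I'll arrange terminal staining.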